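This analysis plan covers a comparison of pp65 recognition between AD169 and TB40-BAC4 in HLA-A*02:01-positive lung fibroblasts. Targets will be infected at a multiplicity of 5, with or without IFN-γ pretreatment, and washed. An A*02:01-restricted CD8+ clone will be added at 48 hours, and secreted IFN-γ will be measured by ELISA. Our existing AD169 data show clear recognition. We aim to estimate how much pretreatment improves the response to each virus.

We will establish whether TB40-BAC4 is recognized at all before estimating improvement, since both arms may read background. Although US2, US3 and US6 are absent, US11 probably suffices without AD169's heavy pp65 load.

TB40-BAC4 supernatants will be assayed undiluted and reported as (infected − uninfected) / (peptide-loaded − uninfected), with infection confirmed by IE-1 staining. We will not calculate fold changes between background readings.

Laboratories disagree, and continuous co-culture with engineered T cells can yield responses. A pilot will therefore vary addition time, dose and effectors separately with one stock.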